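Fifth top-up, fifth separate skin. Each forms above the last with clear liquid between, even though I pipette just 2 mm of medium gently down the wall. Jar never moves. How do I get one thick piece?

Anchor the first skin in mesh. Most likely each addition floods the floating skin, and because the bacteria make cellulose at the air surface, they start again above it. Even 1 mm can do that.

1. Fix sterile stainless steel mesh level in a wide, straight-sided jar. Start with openings near 1 mm: cellulose won't grow into very fine mesh, while 2 mm grips so hard that you lose more at harvest.
2. Fill just to the mesh with medium, including about 10% active culture. Your existing skins won't fuse, but the top one and its liquid make a good starter.
3. Cover with something breathable and leave at 28 to 30 °C.
4. Once the skin grips, add about 1 mm of medium daily from above, and peel it off when thick enough. Your strain may need less, so if gaps appear, check attachment, then reduce the feed.

Without mesh, leave 4 to 5 cm of medium unfed for two to three weeks. A good strain often reaches roughly 5 to 10 mm. To go thicker, feed slowly underneath through a sterile tube fitted before inoculating, freeing the edge with a sterile spatula so that the mat floats upward. If it won't rise, mist sterile medium onto it daily, using only what soaks in.

Run one unfed jar without mesh alongside. If that also forms layers, the skins are sinking by themselves, and I would try a fresh starter or another strain.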